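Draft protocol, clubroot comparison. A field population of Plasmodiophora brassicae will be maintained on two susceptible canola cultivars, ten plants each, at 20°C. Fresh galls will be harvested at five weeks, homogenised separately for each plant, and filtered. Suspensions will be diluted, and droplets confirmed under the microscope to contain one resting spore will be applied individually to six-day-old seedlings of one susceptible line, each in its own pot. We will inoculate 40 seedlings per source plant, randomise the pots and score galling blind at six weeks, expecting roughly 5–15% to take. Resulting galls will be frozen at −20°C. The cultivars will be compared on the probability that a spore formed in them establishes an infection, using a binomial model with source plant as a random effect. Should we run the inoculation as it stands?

Your tightest constraint is the number of galls. At a 10% take, 400 seedlings per cultivar give about 40 each, and the standard error on the difference is about two percentage points. You could therefore detect a gap of roughly six points. That leaves out variation among source plants, but an assumed standard deviation of three points between plants only raises the detectable gap to seven or eight. So 5% against 15% should show, while 9% against 11% will not, and your random effect handles this properly.

Could the cultivars differ simply because one yields more spores? That would matter with bulk inoculum, but you deliver one verified spore per seedling, so yield drops out. Host compounds will be heavily diluted in a droplet and again in the pot. Spore maturity might differ at five weeks, but that is part of what you are comparing at that harvest age. Freezing comes after scoring and cannot affect the result.

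Stray infection looks more threatening with a take this low. However, randomisation should spread it evenly, and even a 3% background would turn true rates of 5% and 15% into about 7.9% and 17.6%. The absolute probabilities would be inflated, but the difference would barely change, so ordinary pot hygiene is enough for this comparison.

That leaves handling time. Assuming two minutes per droplet, 800 take about 27 hours, probably over several days. Resting spores are durable, so I would expect little decay, but seedling age and operator skill could drift, and working through one cultivar first would risk confounding that drift with your treatment.

Yes, run it, alternating source plants from the two cultivars within each inoculation session. I am fairly confident that the design gives a fair test of a large difference.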